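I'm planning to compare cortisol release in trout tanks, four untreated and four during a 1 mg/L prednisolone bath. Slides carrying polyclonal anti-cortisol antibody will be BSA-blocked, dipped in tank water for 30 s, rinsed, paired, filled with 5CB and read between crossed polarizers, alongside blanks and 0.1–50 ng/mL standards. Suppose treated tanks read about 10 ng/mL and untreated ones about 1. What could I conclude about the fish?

The optical signal arises when material bound at the antibody surface disturbs the alignment of 5CB. It reports binding without identifying the molecule, so cortisol standards give valid concentrations only if other ligands contribute little.

Prednisolone differs from cortisol by a single double bond, and polyclonal anti-cortisol antibodies commonly cross-react with it at several per cent to tens of per cent. The bath contains 1 mg/L, or 1000 ng/mL. An effective cross-reactivity of only about 0.9% would therefore explain the entire 9 ng/mL difference. The brief dip and rinse offer no dependable discrimination between such similar steroids, and BSA does not block binding at the antibody's own site. Treated water could give this reading, or saturate the sensor, with no fish present.

Mucus and other organic matter might also disturb alignment, but these occur in both groups and are a much less likely explanation than a close analogue added to only one.

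No conclusion about the treatment's effect on cortisol release follows. The higher reading most likely reflects prednisolone, and true release could even have fallen through negative feedback on the stress axis. Fish-free tank water containing 1 mg/L prednisolone should be tested, along with cortisol standards prepared in that water. Because the drug background is likely to swamp the cortisol, the comparison itself should use LC-MS/MS with chromatographic separation of the two steroids.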